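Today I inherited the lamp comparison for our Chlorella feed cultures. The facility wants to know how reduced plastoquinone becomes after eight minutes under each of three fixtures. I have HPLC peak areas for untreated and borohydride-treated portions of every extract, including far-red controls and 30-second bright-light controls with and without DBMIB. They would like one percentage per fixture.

I should lead with the reduced share of total plastoquinone: F equals untreated plastoquinol signal over borohydride-treated signal. Calling the bright control the maximum would be risky. In Chlamydomonas, such a control reduces around half even when DBMIB confirms it, yet minutes of moderate light can reach two-thirds, probably through exchange with storage pools.

I cannot assume Chlorella does likewise, so I will check with a time course. Using its own far-red and bright controls, I will add 100 × (F − F_ox)/(F_red − F_ox), labeled as an index that may exceed 100%.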